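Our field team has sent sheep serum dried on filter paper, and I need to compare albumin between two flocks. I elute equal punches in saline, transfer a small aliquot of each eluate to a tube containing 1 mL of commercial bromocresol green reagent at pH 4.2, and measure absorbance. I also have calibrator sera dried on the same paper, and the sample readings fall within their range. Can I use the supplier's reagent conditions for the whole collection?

These readings arise when eluted albumin binds dye in a well-buffered liquid, so the supplier's conditions are appropriate. A pH about one unit higher is worth testing when the dye and buffer themselves are dried on paper, where solution recipes can give shallow calibrations. Your paper only transports the serum and is gone before colour develops. Stay at pH 4.2. Elute calibrators, controls and blank punches exactly like the samples, read at the specified wavelength and time, subtract the blank, and interpolate concentrations from the calibrator curve once the controls pass.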